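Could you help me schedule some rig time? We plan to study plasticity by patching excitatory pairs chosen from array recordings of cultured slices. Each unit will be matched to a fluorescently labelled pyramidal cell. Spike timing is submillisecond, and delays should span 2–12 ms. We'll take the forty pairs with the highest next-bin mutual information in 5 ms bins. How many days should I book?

Most people would worry about picking interneurons, but your labelling covers that. My concern is that you are selecting extremes on a number that can be earned in two ways, which also collects candidates that earned it the unwanted way. In vision tests, observers can score well on barely visible items, probably because seeing nothing is itself a clue to the answer.

Absence is informative for your score too. A cell whose spikes predict its partner's silence can rank highly, and in simulations such pairs are mostly unconnected, even when both cells are excitatory. You might spend days patching cells with no synapse between them.

Before booking, separate your high scorers by correlation sign to see whether this affects your slices. Don't use the next-bin sign, since your longer delays exceed two bins and real synapses could come out negative. Rebin at about 1 ms, scan the lags, and read the sign at each cross-correlation peak. Try this in simulation first, as the combination is untested. Then choose forty positive pairs, patch a few, and book the remaining days from that success rate.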